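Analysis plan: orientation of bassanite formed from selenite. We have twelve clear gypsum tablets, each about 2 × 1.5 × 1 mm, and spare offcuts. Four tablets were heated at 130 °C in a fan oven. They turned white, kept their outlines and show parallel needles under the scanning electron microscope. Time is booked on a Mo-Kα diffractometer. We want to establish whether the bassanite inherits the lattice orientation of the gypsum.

The tablets were a millimetre thick when heated, which is probably enough to trap water regardless of the fan. Their surfaces can dry into aligned needles while the interiors dissolve and reprecipitate. Mo-Kα samples the bulk, so we expect nearly random bassanite even if inheritance, or topotaxy, occurs at the surface. The deciding test will use grains made small before heating.

1. We will grind unheated offcuts through a 35 µm sieve and heat the powder, uncovered, for one hour at 130 °C beside intact tablets.
2. Conversion will be estimated as percentage mass loss divided by 15.7. A loss nearing 20.9% signals soluble anhydrite, which quickly returns to bassanite in air. Products will stay under dry nitrogen.
3. Powder will be dispersed in absolute ethanol onto carbon-coated TEM grids. We will record electron diffraction promptly at several positions on several grains, staying below about 3,000 electrons/Å². Single-crystal spots from a porous grain that began as one crystal will count as support for topotaxy.
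4. Loss of weak h0l spots with odd l will flag beam conversion to insoluble anhydrite. New rings will be indexed, since they may be CaO.
5. Tablets will be measured with an area detector through 360° in 5° steps to calculate pole figures.
6. One fresh tablet will receive 30 minutes at 100 °C and be viewed in transmitted light while still transparent. Cavities and randomly oriented fibres would support the trapped-water explanation.

We will state the cell setting. The gypsum chains, along [101] in I2/a or I2/c and [100] in C2/c, should become the bassanite c-axis, but proving this requires indexing the parent too. Evidence for the size effect is limited and the crossover is unknown. Because our two sizes use different techniques, a thickness series on one instrument will follow.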